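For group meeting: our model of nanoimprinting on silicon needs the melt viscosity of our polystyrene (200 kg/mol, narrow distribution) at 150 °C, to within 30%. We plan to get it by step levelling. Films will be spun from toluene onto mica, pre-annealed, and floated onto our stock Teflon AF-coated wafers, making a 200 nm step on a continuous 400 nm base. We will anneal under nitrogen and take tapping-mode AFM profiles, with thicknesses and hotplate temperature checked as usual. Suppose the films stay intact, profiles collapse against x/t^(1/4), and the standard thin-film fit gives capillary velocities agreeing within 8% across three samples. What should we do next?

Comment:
Those results would give us a reproducible levelling rate, so we need to ask whether converting it to viscosity is safe. Toluene could plasticize the films, and spinning leaves stressed chains, but pre-annealing addresses both, and continued relaxation would tend to spoil the collapse. Confinement is unlikely to matter either, since a 400 nm base is over thirty times the chains' radius of gyration. Temperature matters steeply at 150 °C, but we already check it, and uncertainty in surface tension is only several percent.

The Teflon AF is harder to dismiss. It gives us a smooth support, but it is also a surface that polystyrene barely adheres to, and an entangled melt of 200 kg/mol can slide along it. The standard fit assumes zero velocity at the wall. With a slip length b, the flow through a film of thickness h increases by a factor of 1 + 3b/h. At our mean thickness of 500 nm, just 50 nm of slip speeds levelling by 30%, and 250 nm would make the apparent viscosity two and a half times too low. Slip lengths of that order are plausible here, although we do not know ours.

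Our hoped-for checks would not expose this. Moderate slip preserves the quarter-power scaling and changes the profile shape so little that the fit can absorb it into the capillary velocity. Three samples with the same geometry and coating would share the bias, so they could easily agree within 8%. The imprint model would then inherit a property of the Teflon interface that its silicon does not have.

We will therefore hold the number back and repeat the same steps on clean silicon with its native oxide, where adsorbed chains should make slip negligible, annealing them beside a Teflon-coated sample. Slower levelling on silicon would point to slip, while matching rates would clear the original data. We think a bias beyond our tolerance is more likely than not, and the silicon value goes into the model either way.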